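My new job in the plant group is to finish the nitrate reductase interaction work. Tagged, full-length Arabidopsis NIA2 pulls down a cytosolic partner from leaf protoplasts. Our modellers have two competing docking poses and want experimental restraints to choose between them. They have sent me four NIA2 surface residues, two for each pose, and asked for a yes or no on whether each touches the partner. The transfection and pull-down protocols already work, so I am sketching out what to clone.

The standard answer would be four alanine substitutions, with a "yes" wherever the pull-down fails. The trouble is that protoplasts regulate this enzyme. Phosphorylation at S534 recruits inhibitory 14-3-3 proteins, and a substitution that increased it might cost me the partner without touching the interface. I would then hand over a false restraint.

Whether NIA2 mutants behave like that is something I have to test. Once I have verified the position in our clone, I'll make wild type and all four mutants in both S534 and S534A versions, giving ten plasmids.

They should go into one protoplast batch under the same lighting. From each precipitate I need partner/NIA2 and phospho-S534/NIA2 ratios, with S534A confirming antibody specificity. Wild type is the reference for singles. S534A is the reference for doubles, because its baseline could be higher.

More phosphate together with restored binding in the double points to regulation, so I'll withhold that restraint. Partial rescue stays ambiguous. A properly folded mutant that fails in both versions goes to the modellers as a plausible contact.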